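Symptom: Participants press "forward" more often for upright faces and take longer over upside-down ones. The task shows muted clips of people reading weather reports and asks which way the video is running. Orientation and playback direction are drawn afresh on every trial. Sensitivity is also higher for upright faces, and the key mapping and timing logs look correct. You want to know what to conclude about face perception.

Calling all three differences effects of face processing would overstate what these data show.

Likely cause: When orientation varies unpredictably, people may partly treat "right way up" as "right way through time". Switching may also be distracting, particularly on inverted trials. Mixing can plausibly shift the criterion by a few tenths of a standard deviation and response times by several percent.

Fix: Rerun with orientation held constant within each block, changing it only at a break. Start half the participants upright and half inverted. Keep playback direction random and equally frequent within blocks. Expect the sensitivity advantage to persist, even if the other differences disappear. A general preference for "forward" can remain, so test each criterion against zero as well as against the other.

Existing data: Report the sensitivity effect, and state that the criterion and timing differences may reflect response association and switching costs.

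Verification: These causes are not established, and small differences may survive the fix. For a direct check, allocate participants randomly to mixed or blocked presentation with equal trial counts, then test whether the orientation effect differs between designs.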